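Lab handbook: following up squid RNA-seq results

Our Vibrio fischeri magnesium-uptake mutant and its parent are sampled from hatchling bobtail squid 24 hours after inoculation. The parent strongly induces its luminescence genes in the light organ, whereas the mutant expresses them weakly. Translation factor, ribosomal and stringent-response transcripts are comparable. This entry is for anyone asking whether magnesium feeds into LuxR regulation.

1. Validate an unrelated inducible reporter in both strains in culture. The mutant may stop inducing genes generally in squid, which normal transcript proportions cannot exclude.
2. Pulse colonized squid soon after entry, with vehicle controls, to prove inducer delivery.
3. Pulse others at 24 hours, because responsiveness at sampling is what matters.
4. Compare responding fractions (positive cells divided by all independently labeled cells) with the time-matched parent, and plate, because dead cells stay dark.
5. Pursue LuxR only if the late response persists. Its loss in viable mutants alone indicates quiescence, a possibility drawn only from macrophage work.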